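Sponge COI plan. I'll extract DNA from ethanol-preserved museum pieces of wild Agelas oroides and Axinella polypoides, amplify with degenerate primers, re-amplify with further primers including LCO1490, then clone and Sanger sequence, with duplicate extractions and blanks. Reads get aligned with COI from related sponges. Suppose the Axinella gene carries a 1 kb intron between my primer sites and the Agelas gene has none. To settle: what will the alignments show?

Each clone carries a single amplified molecule, so an intron between the primer sites is recovered together with the COI exons on either side. Those exons identify the organism it came from.

Wild sponges contain microbes and small animals, and two rounds of broad-range PCR could amplify their DNA, which blanks would not reveal. However, a fungal, algal or worm product would have foreign exons and would stand out against the sponge references. Misassigning its intron would require a chimera with sponge sequence on both sides, recurring in independent extractions. That is too unlikely to affect the reading.

The Axinella product will be about 1 kb longer than the intron-free size. Its sequence will match related sponge COI up to the insertion point, continue through about 1 kb with no counterpart in intron-free references, and then resume matching at the next coding base. The references will show one long gap there. Removing the insert will restore a continuous reading frame under the sponge mitochondrial code, in which TGA encodes tryptophan. Reads from the two ends may not meet across the longer clone, so an internal sequencing primer may be needed.

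The Agelas product will be the expected size and will align continuously, with ordinary substitutions and no large insertion. The alignments will thus show an intron in Axinella's own COI and none in the amplified region of Agelas.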